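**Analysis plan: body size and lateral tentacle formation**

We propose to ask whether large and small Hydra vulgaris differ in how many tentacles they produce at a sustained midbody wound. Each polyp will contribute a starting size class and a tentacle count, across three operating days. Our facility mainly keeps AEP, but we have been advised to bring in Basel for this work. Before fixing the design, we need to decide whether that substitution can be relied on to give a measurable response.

**Choice of animals.** Yes, it can. With head and foot removed, Basel forms ectopic oral structures after 12 hours of transverse impalement, as does 105. AEP does not, so using it would leave both size classes without a response to compare. The substitution provides a working assay, though it does not mean that every polyp will respond. We will adopt Basel without a preliminary strain comparison.

**Procedure.** We will assign size classes before surgery and operate on both classes each day, in mixed order. Immediately after removing the head and foot, we will pass 0.3 mm fishing line transversely through the center of the column and leave it for 12 hours. Animals will then recover in coded wells. Intact Basel, impaled for the same period, will serve as negative controls.

**Exclusions.** Polyps that heal around the line will be excluded, and their number will be reported by class. Eligible polyps with no ectopic tentacles will stay in the data as zeros.

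**Outcome.** The primary outcome will be ectopic tentacles per polyp on day four. Tentacles at the regenerating oral end will not count. Early Wnt expression will not serve as a substitute, because it also rises in AEP and in intact Basel, neither of which forms ectopic structures.

**Additional stocks.** Any untested stock proposed later will first undergo this procedure beside Basel, with about 30 amputated animals of each and intact impaled controls. It will be admitted if it responds and dropped if only Basel does. Failure of both will prompt a review of technique and husbandry.

**Comparison.** We will report the fraction responding in each size class. To answer the main question, we will fit a negative binomial model to the Basel counts, with size class and operating day as predictors, and report the ratio of mean counts with its 95% confidence interval.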